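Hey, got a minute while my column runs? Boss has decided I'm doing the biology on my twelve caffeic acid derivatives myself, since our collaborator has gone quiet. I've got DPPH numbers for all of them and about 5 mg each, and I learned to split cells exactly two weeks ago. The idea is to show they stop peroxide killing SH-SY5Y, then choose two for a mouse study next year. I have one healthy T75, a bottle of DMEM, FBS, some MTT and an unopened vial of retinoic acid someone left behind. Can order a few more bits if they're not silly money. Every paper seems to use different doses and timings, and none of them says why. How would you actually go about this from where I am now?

I'd get a reproducible peroxide kill in undifferentiated cells, screen all twelve, and save the retinoic acid for the finalists. Allow about eight weeks. Published doses vary largely because toxicity depends on cell density and medium, so you have to find your own.

1. Expand your flask in DMEM with 10% FBS and freeze five vials first. Order peroxide, catalase, culture-grade DMSO, 96-well plates, an ATP viability kit, phenol red-free Neurobasal-A and antioxidant-free B27. If your DMEM contains pyruvate, which destroys peroxide, get some without.
2. Make 20 mM DMSO stocks from about 1 mg each, and freeze aliquots in the dark.
3. Seed 20,000 cells per well, with PBS around the edge. Next day, switch half the plates to serum-free Neurobasal-A with 0.4% B27 and half to pyruvate-free DMEM with 1% FBS. Low-serum DMEM can hide protection even when the positive control works. That may not hold for your compounds, so compare both, or start with Neurobasal if two is too much. A day later, give fresh peroxide at 25 to 800 µM for 24 hours. Add 0.5 mg/mL MTT for three hours, remove the medium, dissolve in DMSO and read at 570 nm. Find a dose that repeatedly kills about half in each medium, as Neurobasal may need less.
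4. On the same schedule, add compounds the day after seeding at 1, 5 and 20 µM in triplicate, keeping DMSO at 0.1%. Wash them off gently before the peroxide, so you aren't just measuring chemistry in the medium. Include vehicle, peroxide-only, compound-only and parent caffeic acid wells in each medium, plus catalase during the challenge as a positive control. Run it on three separate days.
5. Take the best three or four through full curves using ATP, since catechols can reduce MTT themselves and fake a rescue. Confirm in cells differentiated for a week with 10 µM retinoic acid, retitrating the peroxide.

If nothing protects in either medium, try leaving the compounds in during the challenge, though that supports a weaker claim.

Choose your two on the gap between protective and toxic doses within the same medium, then solubility and stability, since DPPH predicts cell activity poorly. Neither medium is known to predict mouse results better. If any are esters, check them in mouse plasma, where they can hydrolyse quickly. And plan on resynthesis, because the mice will probably need hundreds of milligrams.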